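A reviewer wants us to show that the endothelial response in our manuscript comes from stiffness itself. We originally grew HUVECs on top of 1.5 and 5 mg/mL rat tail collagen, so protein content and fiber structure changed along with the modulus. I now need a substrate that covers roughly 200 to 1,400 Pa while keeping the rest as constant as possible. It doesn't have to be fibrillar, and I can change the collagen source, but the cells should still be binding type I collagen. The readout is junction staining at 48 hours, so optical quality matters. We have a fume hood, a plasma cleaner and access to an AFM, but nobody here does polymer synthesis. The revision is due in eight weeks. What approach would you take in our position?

I'd use polyacrylamide gels coated with your existing rat tail collagen I. They're clear, familiar to reviewers and only require the same mixing as a protein gel.

Cast them about 100 µm thick on coverslips treated with plasma and methacrylate silane, handling acrylamide in the hood. Start from Tse and Engler's published recipes, screening roughly 3 to 5% acrylamide with 0.03 to 0.15% bis, and choose three by AFM. Check whether your target is shear or Young's modulus, since they differ about threefold.

Wash overnight, activate with fresh sulfo-SANPAH at about 0.5 mg/mL under 365 nm UV for ten minutes, rinse, and couple collagen at 100 µg/mL overnight at 4°C. Measure stiffness after coating and show comparable collagen by immunostaining, which addresses the reviewer's concern directly.

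For a clear, all-collagen alternative, mix cold acid-soluble tilapia collagen (3 mg/mL final) with 22 to 100 mM EDC for roughly 150 to 1,500 Pa in shear. Hold NHS at a tenth of the EDC molarity so stiffness rises steadily, and skip neutralization, which promotes cloudy fibrils. Set overnight at 25°C and wash thoroughly. Calibrate your lot and check HUVEC attachment early, since needing another adhesive coating would defeat your purpose.

Pilot HUVECs on the softest gel first, since they may form networks there. Seed near confluence and report final density, because it affects junctions too. For imaging, invert the stained gels onto a thin coverslip with a spacer.

Allow two weeks for setup, four for three independent experiments and two for writing. If casting isn't reliable by week two, buy precast gels such as Matrigen's and verify them by AFM. I'd skip PDMS, which is sticky and hard to control at this softness, and gains a stiff skin from plasma treatment.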